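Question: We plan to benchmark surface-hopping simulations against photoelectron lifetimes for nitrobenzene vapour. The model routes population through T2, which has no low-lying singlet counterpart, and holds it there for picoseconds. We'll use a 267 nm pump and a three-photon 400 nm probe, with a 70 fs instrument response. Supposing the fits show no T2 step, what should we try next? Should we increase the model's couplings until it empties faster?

Best answer: Most people would blame time resolution, but 70 fs is ample for a picosecond step.

I'd look instead at your use of a single detection process for several different states. Whenever detection depends on a feature that only some forms possess, conversion to another form looks like disappearance. RNA sequencing that captures only phosphate-bearing ends does this: in certain Bacillus mutants it misses freshly cut hydroxyl ends and picks up a later, trimmed product, which gets mistaken for the original.

T2 could be your uncaptured form. Ionization mainly removes the excited electron without moving the hole, so a deep-hole triplet connects to a high cation state, possibly beyond your 9.3 eV. That is the likely, though untested, reason such a probe can miss a slow nitroaromatic step. You could end up tuning a sound model to match an artificially fast cascade.

So leave the couplings alone until you know whether T2 is short-lived or merely invisible. For every state, remove the excited electron from the dominant configuration to identify the correlated cation. At the excited state's geometry, evaluate eKE ≈ 9.3 eV − [E(cation) − E(state)]. A result near or below zero calls for an extreme-ultraviolet probe. Also try transient absorption in cyclohexane, pumped at 267 nm. If T2 accumulates, its decay should match the rise of T1. Vibrational cooling can imitate that, so repeat in a second solvent and seek gas-phase confirmation before using the number as a benchmark.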